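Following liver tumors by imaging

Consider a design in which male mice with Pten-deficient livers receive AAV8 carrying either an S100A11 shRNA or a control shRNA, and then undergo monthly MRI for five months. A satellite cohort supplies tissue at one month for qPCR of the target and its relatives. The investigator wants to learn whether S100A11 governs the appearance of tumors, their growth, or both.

Interpreting the scans requires a western blot for S100A10. In such livers, a month of S100A11 shRNA partly depletes this related protein, and it is still low at five months. Its mRNA is spared, so qPCR gives false reassurance.

Blot both proteins, and measure both transcripts, in seven or eight livers per arm from the satellite cohort and again after the last scan. Record lesion number and volume separately. Expect volume to roughly halve with little change in number. Silencing S100A10 raises tumor number in fatty liver, so a flat count could conceal a benefit, or could be the true response to losing S100A11.

The next step depends on the blot. If S100A10 holds, compare the arms as planned. If it falls, try a second S100A11 shRNA, and adopt it if it is equally potent and spares S100A10. If both hairpins lower S100A10, add an S100A10-only knockdown to learn its effects locally, as laboratories disagree about them, notably for steatosis. In that case, also restore S100A10 during S100A11 knockdown, and credit S100A11 only with the imaging differences that remain.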